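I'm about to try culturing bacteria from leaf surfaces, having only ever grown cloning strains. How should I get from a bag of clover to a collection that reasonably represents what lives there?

Wash the cells off the leaves, plate dilutions on weak media, and incubate cool and long. LB at 37 °C would mostly give you a few fast growers.

1. Sample several plants with gloves, keep the leaves cool and free of soil, and process them that day.
2. Shake 5 g in 45 mL of sterile PBS with 0.01% Tween 20 for 20 minutes. A few minutes in a sonicating bath helps release attached cells. Include a buffer-only control.
3. Spread 100 µL of each tenfold dilution, from neat to 1:100,000, in triplicate on R2A and tenth-strength tryptic soy agar. Add cycloheximide (50 to 100 µg/mL, toxic) or nystatin against fungi. Mineral agar with 0.5% methanol is a good extra for pink Methylobacterium.
4. Incubate at 20 to 25 °C for three weeks, loosely bagged, picking new colonies every few days because latecomers add diversity.
5. Take 100 to 200 colonies, mostly at random to reflect abundance, plus any unusual ones. Restreak each twice.
6. Freeze in 20% glycerol at −80 °C and identify by 16S sequencing.

Grind the leaves instead if you also want the bacteria inside them. Either way, freeze a pellet of the original suspension, so that amplicon sequencing can later show what you missed. These are unknown organisms, so check your local containment rules and keep mouldy plates shut.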